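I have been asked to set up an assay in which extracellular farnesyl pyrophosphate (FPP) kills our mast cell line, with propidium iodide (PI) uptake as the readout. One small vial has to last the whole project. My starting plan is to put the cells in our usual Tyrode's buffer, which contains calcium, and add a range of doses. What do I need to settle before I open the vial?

I need to settle the buffer first. FPP killing in a mast cell line requires calcium, yet it can take several times more lipid in physiological buffer than in plain saline with calcium added last. My vial may not stretch that far.

I will wash twice in calcium-free PBS and plate 100,000 cells per well in 80 µL of calcium-free saline with PI. KCl stays at 0–5 mM, because high potassium delays or blocks death. Next comes 20 µL of FPP in saline, for final doses of 0, 6, 9, 12, 18, 30 and 60 µg/mL. Ten minutes later I will add CaCl₂ to 2 mM and read for about an hour, alongside FPP-only and calcium-only wells.

If this saves lipid, I can't assume the wait did it. High FPP concentrations can precipitate in Tyrode's, but saline also lacks magnesium, glucose and pH buffering, which might sensitise the cells. I need economical killing rather than a physiological potency, so I will start in saline and take my working dose from that titration.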